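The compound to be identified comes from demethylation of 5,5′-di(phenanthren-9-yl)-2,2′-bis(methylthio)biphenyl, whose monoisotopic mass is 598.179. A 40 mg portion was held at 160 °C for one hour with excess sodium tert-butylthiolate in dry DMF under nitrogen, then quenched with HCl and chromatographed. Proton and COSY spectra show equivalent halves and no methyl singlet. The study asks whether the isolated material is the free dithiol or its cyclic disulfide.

A third structure, the dibenzothiophene, will be our leading candidate, because these conditions can close the ring with loss of one sulfur. Symmetry and methyl loss cannot separate the three. We will first count sulfurs by soft-ionization high-resolution mass spectrometry, comparing against neutral masses of 536.160 for the dibenzothiophene, 568.132 for the disulfide, and 570.148 for the dithiol. A narrow bay-proton doublet around δ 8.5, distinguished from phenanthrene signals by COSY, would give early support. The expectation rests on little evidence, so if both sulfurs remain, we will then assign the oxidation state.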